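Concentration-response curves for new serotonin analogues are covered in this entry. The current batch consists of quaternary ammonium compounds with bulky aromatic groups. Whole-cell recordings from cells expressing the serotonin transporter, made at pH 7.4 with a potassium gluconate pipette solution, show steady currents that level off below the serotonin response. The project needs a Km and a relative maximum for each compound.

Keep the bath at pH 7.4 and fit the curves as usual.

1. Check the compound's charge. Falsely low maxima arise when a lipophilic amine enters as a neutral base and inhibits from inside. Such amines need pH 5.5, plus a direct switch into blocker for decay measurements. Quaternary ammonium compounds have no neutral base form, so acidification would gain nothing.

2. Apply each concentration for 5 seconds at −60 mV, washing to baseline between applications so that responses do not overlap.

3. Normalize to 10 µM serotonin in the same cell, because expression varies between cells.

4. Fit I = Imax·C/(Km + C), including concentrations on the plateau to constrain both parameters.

5. Report a low maximum as a smaller steady current under these ionic conditions, since passive loading by a neutral base cannot explain it.

6. Inspect your own traces for a downturn at high concentrations or a rebound on washout. Experience with this artifact is mixed across labs, and either sign here would need another explanation.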